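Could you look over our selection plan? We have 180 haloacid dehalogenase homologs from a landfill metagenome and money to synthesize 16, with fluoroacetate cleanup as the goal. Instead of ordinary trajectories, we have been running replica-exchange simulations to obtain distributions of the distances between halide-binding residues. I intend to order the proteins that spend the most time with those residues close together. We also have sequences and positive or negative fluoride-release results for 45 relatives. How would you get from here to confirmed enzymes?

Base your order on those 45 assayed relatives. Halide-pocket compactness does not reliably distinguish defluorinators, and sampling it more thoroughly gives you no grounds to reject a gene. Specificity depends partly on distant residues, notably the C-terminus. Choosing a clade also falls short, because the activities are intermingled on the tree.

1. Make a structure-aware alignment of the relatives and candidates, **keeping both termini**. Remove invariant columns and one-hot encode the remainder. If positives or confirmed negatives are scarce, assay representatives of more clusters first.
2. Fit a random forest classifier with 1,000 trees. Use cross-validation to tune features per split, node size and splitting rule, and evaluate over repeated stratified 80/20 splits.
3. Withhold entire sequence clusters too, with mutants beside their parents, since near-duplicates flatter accuracy. Compare against copying the nearest homolog's label. If neither works, choose for diversity.
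4. Rank by full-length probability, using a model of the last 41 aligned positions only as a cross-check. Order perhaps 13 varied genes scoring above about 0.8 and three with lower scores. Otherwise, give scores of 0.5 or less low priority.
5. Wash expressing cells twice in HEPES, since phosphate above 100 µM disturbs detection. Incubate with 1 mM fluoroacetate at 37 °C for 24 hours. Run chloroacetate in parallel to tell inactive protein from enzymes that only dechlorinate.
6. Combine 200 µL of supernatant with 40 µL of reagent containing 400 µM xylenol orange, 250 µM zirconium and 7.8 M HCl. Read within 15 minutes against matrix-matched standards. An A480/A540 ratio above 1.8 means over 100 µM fluoride, and one below 1.2 is negative.
7. Verify hits with purified protein and ion chromatography, then retrain.

The cutoffs have had little prospective testing, which is why you include lower scorers. Predictions cover only this family and mainly fluoroacetate, so assay any other landfill pollutant directly.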